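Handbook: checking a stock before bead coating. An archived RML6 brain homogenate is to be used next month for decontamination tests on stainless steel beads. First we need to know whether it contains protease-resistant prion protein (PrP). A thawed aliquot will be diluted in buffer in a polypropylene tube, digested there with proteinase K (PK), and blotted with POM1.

RML6 dried onto steel and digested in place can survive without changing size. This aliquot stays liquid and meets no steel, so the ordinary reading applies.

1. Prepare infected and uninfected homogenate with and without PK, so that each digest has a size reference.
2. Check that uninfected PrP disappears, because leftover normal protein would confuse the reading.
3. Look for a core roughly 6–8 kDa smaller, since PK trims resistant PrP in suspension.
4. If bands remain unshifted, adjust the incomplete digestion and repeat. Accept the stock when the shifted core appears.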